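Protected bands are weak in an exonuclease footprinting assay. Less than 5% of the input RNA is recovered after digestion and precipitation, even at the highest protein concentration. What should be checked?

Check the precipitation first, because short protected fragments are easily lost. Take a finished digest, put half straight into formamide and EDTA loading buffer, and precipitate the other half. Run equivalent amounts beside untreated input and a no-enzyme sample carried through the whole procedure. A strong footprint only in the directly loaded half means the loss is in recovery, while two weak lanes point to the reaction.

The likely causes, in order, are these:

- The fragment is precipitating poorly. Add 10 to 20 µg of glycogen, 0.3 M sodium acetate and three volumes of ethanol, chill for at least an hour, and spin at top speed for 30 minutes. Wash briefly with cold 80% ethanol and avoid overdrying. If you phenol-extract, treat with SDS and proteinase K first so bound RNA isn't lost at the interface.
- Too little RNA is bound. Run a gel shift in the digestion buffer at the same temperature, aiming for a nearly complete shift. If binding is poor, try fresh protein, heat and snap-cool the RNA, and prebind for 20 to 30 minutes.
- Digestion is too harsh. The enzyme advances whenever the protein lets go, so try threefold and tenfold less, sampling at 2, 5 and 15 minutes. Use the mildest condition that clears unbound RNA.
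- An RNase is contaminating the protein. Degradation in a protein-plus-RNA control, worsening with more protein, calls for further purification.

Also confirm that the label lies within the protected fragment. A 5′ label suits a 3′ to 5′ exonuclease, and the reverse holds for a 3′ label. With body labelling, a 20-nucleotide footprint from a 400-nucleotide RNA retains only about 5% of the signal even with perfect protection.

If all that checks out and you use PNPase, it may be loading on the 3′ tail and displacing the protein. This varies between proteins, so check whether an RNA ending 0 to 1 nucleotide after the site survives intact when bound. If so, try mapping the tailed RNA with yeast Dis3.

If direct loading gives enough signal and clean bands, simply drop the precipitation.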